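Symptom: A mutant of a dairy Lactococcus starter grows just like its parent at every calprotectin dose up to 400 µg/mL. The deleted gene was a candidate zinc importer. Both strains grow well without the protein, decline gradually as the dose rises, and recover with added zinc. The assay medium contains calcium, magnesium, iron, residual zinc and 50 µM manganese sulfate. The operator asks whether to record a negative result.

Record that no defect was detected under these conditions. Matching curves can conceal a zinc-uptake defect when calprotectin also exhausts manganese and holds back both strains. Here, the highest dose binds only about 17 µM manganese (400 divided by 24), and the medium supplies 50 µM. That explanation does not apply, and more manganese is unnecessary. Normalize each strain to its untreated wells and compare as usual. Another importer could still be compensating. Outcomes of this assay vary from lab to lab, so cross-check with TPEN in rich medium.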